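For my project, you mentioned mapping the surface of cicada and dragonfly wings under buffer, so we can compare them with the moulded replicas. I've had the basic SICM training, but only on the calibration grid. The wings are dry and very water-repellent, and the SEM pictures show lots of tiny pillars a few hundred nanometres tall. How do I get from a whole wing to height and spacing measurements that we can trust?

The main hurdle is wetting, because trapped air gives false heights.

1. Cut a flat 3 mm piece between veins and fix its edges to a dish with silicone. Let it cure.
2. Wet briefly with 50 to 70% ethanol, then exchange thoroughly into degassed PBS, keeping it submerged. Silvery patches mean air remains.
3. Use hopping mode with a 30 to 50 nm pipette, 1 to 2 µm hops, a 0.5% setpoint and 10 to 20 nm pixels.
4. Scan five 2 µm squares on each of three wings, treating replicas identically.
5. Measure spacing between centres, and heights only where you reach flat floor.

Crowded pillars read short, so check heights against an SEM cross-section. Include an ethanol-treated piece, since solvents can alter the wax.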